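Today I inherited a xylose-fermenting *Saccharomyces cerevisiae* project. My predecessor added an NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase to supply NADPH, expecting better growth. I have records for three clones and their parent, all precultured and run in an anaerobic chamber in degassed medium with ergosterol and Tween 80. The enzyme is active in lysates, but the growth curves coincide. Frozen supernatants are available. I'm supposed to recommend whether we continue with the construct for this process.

An active NADPH enzyme that does nothing for growth makes me pause. In air, particularly with a respiratory inhibitor such as formate, it can generate enough reactive oxygen species to cancel what it contributes. There I would run parent and construct with and without antioxidant, watching for an improvement unique to the combination. Experience across labs is mixed, so I'd have to check it in our strain if we ever moved to aeration.

But these cells were in the anaerobic chamber from preculture onward. Without oxygen, they have no meaningful source of superoxide or peroxide. I can trust the flat result and do the normal evaluation.

1. I'll confirm that inocula and sampling times were comparable, then estimate growth rate and final dry weight for each clone. Confidence intervals on the engineered-to-parent ratios will tell me whether a worthwhile gain could have been missed.

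2. I'll measure xylose, xylitol, glycerol, acetate and ethanol in the supernatants. A cofactor change can shift products without shifting growth, and less xylitol would be valuable in itself.

3. I'll calculate yields per xylose consumed and close the carbon and electron balances, allowing for carbon dioxide and evaporated ethanol. That guards against mistaking a measurement loss for a metabolic change.

4. If products are also unchanged, I'll use isotope labeling to look for a shift in NADPH sourcing. The lysate proves only that the enzyme can work, and the native NAD+-dependent enzymes may be taking nearly all the substrate.

5. If the new route carries little flux, I'll consider rebalancing expression. If it carries plenty, I'll turn to xylose uptake, assimilation and the rate of ATP supply.

I'll recommend keeping the construct if it improves product yield, or revising it if it is simply outcompeted. If it operates in cells and improves nothing, I'll recommend dropping it from this process.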